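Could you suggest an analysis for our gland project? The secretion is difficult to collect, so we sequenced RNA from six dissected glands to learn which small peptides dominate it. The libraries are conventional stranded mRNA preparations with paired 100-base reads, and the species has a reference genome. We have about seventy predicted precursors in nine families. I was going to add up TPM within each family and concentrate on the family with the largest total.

Build those totals from coding regions alone. A short precursor gene may have most of its reads in a long 3′ untranslated region (UTR), and one or two such members could carry a minor family into first place. TPM's length adjustment merely averages the deep and shallow stretches together.

Start with splice-aware genome alignments and correct any misdrawn coding boundaries. Share ambiguous reads fractionally, merging relatives that cannot be distinguished. For every gene, total the bases aligned from start codon to stop codon, counting mate overlaps once, and divide by the coding length. Express this depth per million of the summed depths of all coding genes. Average over the six glands, then add up the families.

Next, plot coverage for the main contributors and for genes whose positions differ greatly from the ordinary TPM order. Look for reads over the mature peptide, and follow the coding result wherever UTR reads account for the difference.

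Nobody knows how common this imbalance is, and coding RNA does not guarantee peptide. Save any secretion you can collect for mass spectrometry.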